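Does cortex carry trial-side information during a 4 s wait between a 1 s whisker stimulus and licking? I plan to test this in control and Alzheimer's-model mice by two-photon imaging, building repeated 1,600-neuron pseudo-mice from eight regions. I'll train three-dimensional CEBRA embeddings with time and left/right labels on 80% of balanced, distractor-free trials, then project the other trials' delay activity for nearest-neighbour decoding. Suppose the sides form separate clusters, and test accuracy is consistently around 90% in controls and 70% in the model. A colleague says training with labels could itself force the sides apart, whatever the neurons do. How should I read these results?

Label-guided training can separate training trials even when the activity is noise, so the clusters alone prove little. Test trials, however, are projected without their labels. An imposed separation would leave their accuracy near 50%, and could not consistently produce 90% or 70%. This holds provided the original trials are split before pseudo-mouse assembly, so that no neuron's recorded trial enters both sets.

The calcium indicator also does more than report activity: it prolongs it, carrying stimulus responses into the wait. With a fast indicator, that tail fades within roughly a second, making it an unlikely source of 90% accuracy across four seconds. A slow indicator would contribute more, and accuracy in the final second or two would show whether the information persists.

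The results should be read as evidence that cortical delay activity carries trial-side information in both groups, and that it is less decodable in the Alzheimer's model at equal population size. The colleague's objection applies to the training picture, but does not explain held-out accuracy. The information could reflect stimulus memory or lick preparation, since either would distinguish the sides.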